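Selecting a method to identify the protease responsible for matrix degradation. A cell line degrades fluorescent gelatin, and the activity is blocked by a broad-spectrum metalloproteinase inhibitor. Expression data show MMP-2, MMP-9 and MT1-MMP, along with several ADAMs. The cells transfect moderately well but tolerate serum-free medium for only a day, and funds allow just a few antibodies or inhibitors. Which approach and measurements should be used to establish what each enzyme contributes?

Use siRNA knockdown, starting with MT1-MMP, the likeliest driver because it both cuts gelatin and activates MMP-2.

1. Knock down each MMP with two independent siRNAs (10 to 20 nM) alongside a non-targeting control. Confirm by qPCR, and buy one MT1-MMP antibody for blotting.
2. After 48 to 72 hours, replate sparsely at matched density on gelatin in serum for 6 to 16 hours. Measure degraded area beneath each degrading cell and percentage of degrading cells across three experiments, with your inhibitor defining the baseline. Separately count distant spots per cell-free area against a cell-free coverslip. MT1-MMP can leave on vesicles, so knockdown may remove these while barely changing degradation beneath cells.
3. Run zymography on 16-hour serum-free conditioned medium to check MMP-2 and MMP-9 depletion and MMP-2 activation.

If MT1-MMP knockdown reduces degradation but MMP-2 knockdown doesn't, direct cleavage is likely, although serum supplies some MMP-2, so confirm in a short serum-free assay. Pursue ADAMs only if degradation survives combined MMP knockdown. If knockdown is poor, sort cotransfected fluorescent cells.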